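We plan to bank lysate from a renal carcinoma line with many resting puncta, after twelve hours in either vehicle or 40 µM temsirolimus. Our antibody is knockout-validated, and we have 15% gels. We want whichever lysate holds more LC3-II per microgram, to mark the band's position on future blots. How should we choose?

Antibody specificity would be the common concern, but the knockout validation answers it. The plan does resemble those in which an amount is taken for a rate, as when abdominal macrophage counts look normal in mice despite poor migration, possibly because entry and exit both slow. In high-flux cells, temsirolimus can similarly disguise its activity, lowering LC3-II through faster clearance.

That misleads only someone inferring flux or drug activity. You want the amount itself, and a lysate rich in LC3-II makes a good marker however it became so. Use an ordinary blot. Lyse both cultures identically, load equal protein, and compare the LC3-II bands at an unsaturated exposure. Aliquot and freeze the stronger lysate, even if it is the vehicle sample.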